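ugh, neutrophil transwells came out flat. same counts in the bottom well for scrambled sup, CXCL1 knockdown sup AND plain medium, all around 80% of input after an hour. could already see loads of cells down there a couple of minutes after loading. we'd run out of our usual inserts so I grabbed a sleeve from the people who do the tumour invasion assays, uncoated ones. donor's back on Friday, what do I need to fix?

It's almost certainly the pore size. Tumour invasion inserts are usually 8 µm, which neutrophils simply fall through, and that fits both the cells arriving within minutes and 80% in plain medium. Check the sleeve label and get 3 µm inserts for Friday (5 µm can work, with higher background). This run tells you nothing about the knockdown either way.

For 24-well inserts, put 600 µL of supernatant below and about 200,000 freshly isolated neutrophils in 100 µL on top, checking for bubbles under the membrane. Give them 45 to 60 minutes at 37°C, in triplicate. Match the base medium and serum across conditions, ideally using 0.5% BSA instead of serum, which is itself a chemoattractant. Include plain medium, a positive control of 10 nM CXCL8 or fMLP, and a well with cells added directly as your 100% input. Add EDTA to about 5 mM before collecting so that stuck cells get counted.

You're hoping for roughly 10% or less in plain medium and several times that with the positive control. Look down the microscope five minutes after loading, when the plain medium wells should be nearly empty. If background is still high with 3 µm pores, suspect activation during the prep, so keep the cells at room temperature in calcium- and magnesium-free buffer, pipette gently and use them within a couple of hours.

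If you have enough supernatant, run it neat, 1:3 and 1:10, because saturating chemokine can hide a partial knockdown. A CXCL1 ELISA before Friday would confirm that the two sups really differ. If the controls behave and the sups still match, other CXCR2 ligands such as CXCL8 may be covering for CXCL1.

If the right inserts can't arrive in time, ask an immunology lab for a sleeve, or move the donor rather than repeat with these.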